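A plant physiologist would expect streptomycin, which stops chloroplasts making proteins, to spare an enzyme made outside them. Nevertheless, treated leaves are slower to clear zeaxanthin, a protective pigment removed by just such an enzyme. The enzyme is possibly responding to interrupted photosystem repair.

In neuronal dendrites, an N-type calcium channel blocker can increase the calcium signal. Potassium channels that depend on the blocked channels become less active, which broadens the electrical spike and admits extra calcium through other types.

These cases share a pattern: a block spreads to an adjoining process that helps set the result.

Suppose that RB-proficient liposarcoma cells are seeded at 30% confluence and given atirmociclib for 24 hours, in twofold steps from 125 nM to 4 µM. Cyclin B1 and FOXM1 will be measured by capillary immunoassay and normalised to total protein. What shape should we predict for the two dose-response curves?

Look for an adjoining process here too.

| Case | Intended block | Also disturbed | Signal raised |
|---|---|---|---|
| Leaf | Protein synthesis | Pigment removal | Zeaxanthin |
| Dendrite | N-type channels | Spike termination | Calcium |
| Tumour cell | CDK4 | Possibly later cycle phases | G2/M proteins |

Predicting a flat minimum could thus overstate suppression at the top dose.

In prostate cancer cells, atirmociclib gives a decline, a trough and a partial rebound near 4 µM, probably because it reaches other CDKs and arrest shifts towards G2/M. Suspect the same shape in liposarcoma, though it needs testing. Because this spillover should depend on dose, compare your concentrations with the entire CDK profile. Measure DNA content and growth at each, including in RB-deficient cells. Where G2/M increases and those cells are inhibited too, don't attribute the response to CDK4 alone.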